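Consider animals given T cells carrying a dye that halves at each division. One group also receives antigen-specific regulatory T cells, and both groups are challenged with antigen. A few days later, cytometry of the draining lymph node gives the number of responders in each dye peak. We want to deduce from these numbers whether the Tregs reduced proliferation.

Let Tᵢ be all living responders in generation i, and fᵢ the fraction located in the node. We observe Nᵢ = fᵢTᵢ.

Each precursor yields 2ⁱ such cells, giving the expansion index ΣNᵢ/Σ(Nᵢ/2ⁱ). The fractions cancel if they are equal across generations, but divided cells preferentially leave, so the index is biased.

Between groups, the observed ratio for each generation equals the true ratio multiplied by f(Treg)/f(control). Tregs appear to increase f for divided cells. Whenever that increase outweighs suppression, the node shows more divided responders although fewer were produced.

One sample cannot separate f from T. We must therefore obtain absolute counts and dye profiles from the spleen and target tissue too. Since f changes with time, we repeat this on consecutive days, initially 3, 4 and 5.

A nodal surplus with peripheral shortages implies larger f. Lower counts and less dilution across sites, with unchanged apoptosis, support reduced division.

Retention remains an inference from one infection model. Blocking egress with FTY720 in both groups should make their fractions similar and provide a check.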